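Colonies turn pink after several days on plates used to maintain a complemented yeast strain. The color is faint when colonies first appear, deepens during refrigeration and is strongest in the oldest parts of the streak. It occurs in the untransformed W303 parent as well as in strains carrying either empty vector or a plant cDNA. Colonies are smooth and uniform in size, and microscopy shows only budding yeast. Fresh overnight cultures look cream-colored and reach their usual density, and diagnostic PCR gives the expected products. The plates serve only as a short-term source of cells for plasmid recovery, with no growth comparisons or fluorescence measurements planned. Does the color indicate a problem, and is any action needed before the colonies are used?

No, the color is normal for W303, and you can use the colonies as they are. The strain carries the ade2-1 mutation, which blocks adenine synthesis. Once the cells run low on adenine from the medium, a pathway intermediate accumulates and forms a red pigment in the vacuole. That is why the oldest growth is darkest, the color deepens in storage, and the parent does it too.

The pigment won't interfere with plasmid recovery. Just pick a colony into the appropriate selective medium and prep the overnight culture as usual.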